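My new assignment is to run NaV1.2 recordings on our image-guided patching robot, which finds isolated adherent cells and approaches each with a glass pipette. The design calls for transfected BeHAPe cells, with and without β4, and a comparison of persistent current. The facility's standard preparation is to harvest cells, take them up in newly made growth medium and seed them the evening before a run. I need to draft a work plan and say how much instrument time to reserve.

The newly made medium is what catches my eye. BeHAPe cells resuspended in it bleb and cannot be used for recording, and a robot needs a gigaohm seal just as I would by hand. The same cells stay smooth in conditioned medium, so I have to depart from the facility's routine.

That sets my start date. First I will bring a 100 mm dish of BeHAPe cells to confluence in IMDM containing 10% fetal calf serum. After one additional week of culture, I will draw off the medium, pass it through a 0.22 µm filter and put it at 4 °C. It will serve for washing, resuspension and seeding. The β4 cells get it too, because returning a subunit does not reliably stop the blebbing.

For the rest I will borrow a workable routine, without assuming it beats others. At 24 hours after transfecting diploid cells, I will release them with Versene, wash and resuspend them, and send them at once through a 10 µm nylon mesh. A little gentle pipetting will finish the dispersal, and I will seed single cells on 35 mm dishes. The run follows 12–24 hours later.

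The cells can hold their shape for 30 minutes in bath solution, so I will load one dish at a time and keep each target queue that short. I will also look over the membranes myself before approving targets.

If I still see blebs, I will prepare half a culture by ordinary trituration and half by mesh and gentle pipetting, both in conditioned medium. Next day I will score coded dishes and tally gigaohm seals. If both halves are badly blebbed, I will ask for another stock or line.

This line gives few recordings even with care, robot or no robot. I will reserve several short sessions, all after the medium is ready.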